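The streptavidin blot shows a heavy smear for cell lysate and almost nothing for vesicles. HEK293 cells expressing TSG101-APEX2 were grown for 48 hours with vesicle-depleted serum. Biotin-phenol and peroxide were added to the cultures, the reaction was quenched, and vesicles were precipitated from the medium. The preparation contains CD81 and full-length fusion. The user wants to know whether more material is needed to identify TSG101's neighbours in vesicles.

The telling detail is that the vesicles were still dispersed in culture medium when the peroxide went in. They can escape detectable labelling there despite carrying the enzyme, and collecting them later cannot make up for it. Dilution is suspected, although peroxide consumption or radical quenching by cells and medium has not been excluded. Change the order before scaling up.

1. Collect fresh conditioned medium with no reagents added, and clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes.
2. Concentrate it roughly tenfold on an ultrafilter, then pellet with polymer.
3. Incubate the intact pellet in 500 µM biotin-phenol for 30 minutes, and pulse with 1 mM H2O2 for one minute. Avoid disturbing it.
4. Use 10 mM ascorbate, 5 mM Trolox and 10 mM azide for quenching and washing, and in the RIPA used for lysis.

No minimum vesicle concentration is known, so run about 25 µg beside a pellet that received no peroxide. Move on to identification when the treated lane has a distinctly stronger smear.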